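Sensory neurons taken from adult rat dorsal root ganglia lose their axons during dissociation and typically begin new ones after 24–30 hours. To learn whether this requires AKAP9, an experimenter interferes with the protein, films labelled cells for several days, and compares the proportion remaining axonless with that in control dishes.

Dying neurons and blocked neurons both lack axons. If a fraction d dies before initiating and a fraction b of the remainder fails, apparent failure is d + (1 − d)b. The Golgi-displacing AKAP9 fragment raises d over long recordings and may spare mainly weak expressers, distorting b too. It therefore belongs in 24–36 hour assays. To measure b through 64 hours, deliver fluorescently marked CRISPR knockout before plating, which acts in time, and score viable, initially axonless cells. Because validation is slim, confirm depletion at 48 hours and control-level survival.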